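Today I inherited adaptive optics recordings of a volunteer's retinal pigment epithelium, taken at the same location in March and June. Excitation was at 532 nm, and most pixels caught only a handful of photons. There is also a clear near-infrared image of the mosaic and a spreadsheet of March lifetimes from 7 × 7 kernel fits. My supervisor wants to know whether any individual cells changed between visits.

I need one decay per cell. I'll segment the near-infrared image, align the green-excited channel using vessels, and add up raw histograms inside complete cells, leaving out one-pixel borders. Cells reaching 300 photons get two exponentials by maximum likelihood, with τm = a₁τ₁ + a₂τ₂ and amplitudes normalized to one.

Can I set June's values beside that spreadsheet? No, because I should expect pooled lifetimes to be longer even in an unchanged eye. Kernels may catch too few late photons to register the slow decay fully. March must be reprocessed the same way.

That also lets me measure the offset, by subtracting March's kernel values from its pooled ones. I need my own figure, since other labs' findings are mixed and the explanation is unproven. I'll randomly discard photons down to kernel counts to see whether τm drops, then try a Bayesian fitter to see whether the gap moves.

Tracking each cell's τ₂ is tempting, but separate components remain unreliable after pooling. I'll track phasors instead: g = Σh(t)cos(ωt)/Σh(t), and s likewise with sine, for histogram h(t) and angular repetition frequency ω. Forward versus backward scans will show me how much movement noise alone produces.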